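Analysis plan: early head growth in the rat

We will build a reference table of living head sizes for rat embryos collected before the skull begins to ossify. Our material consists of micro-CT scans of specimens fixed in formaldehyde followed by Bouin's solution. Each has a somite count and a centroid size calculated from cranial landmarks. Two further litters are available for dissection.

A table built on raw values, or a routine 10–20% allowance, could substantially understate living size. Bouin's can shrink embryonic mouse heads linearly by about a quarter, giving fresh size ≈ fixed size ÷ 0.735.

Because that figure concerns mice and laboratories disagree, we will photograph the new rats submerged, both fresh and after processing, and use mean processed centroid size over the fresh mean as our divisor. Formaldehyde–glutaraldehyde, which costs mouse heads only around 2–8%, will be adopted only after a separate shape check, since scanning in air can deform specimens that keep their size.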